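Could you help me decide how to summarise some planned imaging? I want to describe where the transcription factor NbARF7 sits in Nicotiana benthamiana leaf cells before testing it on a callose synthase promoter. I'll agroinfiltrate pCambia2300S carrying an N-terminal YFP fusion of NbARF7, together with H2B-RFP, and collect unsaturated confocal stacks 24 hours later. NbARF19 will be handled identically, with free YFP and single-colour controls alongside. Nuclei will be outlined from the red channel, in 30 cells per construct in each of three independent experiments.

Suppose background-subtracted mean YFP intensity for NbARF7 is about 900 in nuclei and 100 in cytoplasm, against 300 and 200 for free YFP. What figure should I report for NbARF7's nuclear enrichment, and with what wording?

The natural measure is the ratio of nuclear to cytoplasmic mean intensity. That gives 900/100 = 9 for NbARF7 and 300/200 = 1.5 for free YFP. Free YFP is small enough to diffuse through nuclear pores, so its ratio shows what an untargeted protein looks like under your imaging conditions. NbARF7's ratio is six times that baseline.

One thing to weigh is that the cytoplasm in these cells is a thin layer pressed against the wall by the vacuole. Cytoplasmic regions can therefore include some dark volume, which inflates the ratio. However, free YFP is measured in the same geometry and reaches only 1.5, so this cannot plausibly account for a value of 9. Your unsaturated stacks, independently outlined nuclei and single-colour controls also support taking the numbers at face value.

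Calculate the ratio for each cell, average within each experiment, and give the mean and standard deviation of the three experiment means. Describe it as an intensity ratio, since the fraction of total protein in the nucleus would also depend on compartment volumes.

Report about ninefold enrichment, with the control beside it: "YFP-NbARF7 localised predominantly to the nucleus of N. benthamiana leaf cells 24 hours after agroinfiltration, with a nuclear-to-cytoplasmic mean fluorescence ratio of approximately 9, compared with 1.5 for free YFP (three independent experiments, 30 cells per construct in each)."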